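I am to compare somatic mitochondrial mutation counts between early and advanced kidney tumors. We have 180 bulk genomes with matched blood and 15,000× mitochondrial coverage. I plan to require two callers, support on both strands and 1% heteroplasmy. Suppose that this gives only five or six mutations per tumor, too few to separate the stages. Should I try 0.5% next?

I would be treating every small departure as a discovery, across millions of positions, without knowing how often unchanged material produces one. When nearly everything examined is ordinary, even infrequent mistakes can outnumber real exceptions. Wildlife surveyors meet this when they accept every dropping or call: occasionally old sign looks fresh, and over repeated visits empty plots acquire residents.

My empty plots are unmutated positions. Depth steadies a read fraction without removing its bias, and both callers see the same reads. Those five or six may already be an overcount, and extra false calls could bury a stage difference.

So I should look upward first. Artifacts can survive all my filters at 1–5%, showing as excess T>G, although their source is unknown. I will build a reference set above 5% in tumor and below 1% in blood, then compare its substitution spectrum with those at 1–2%, 2–3% and 3–5%. Unless every added bin resembles it, I will compare stages at 5% and leave the lower calls unresolved.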